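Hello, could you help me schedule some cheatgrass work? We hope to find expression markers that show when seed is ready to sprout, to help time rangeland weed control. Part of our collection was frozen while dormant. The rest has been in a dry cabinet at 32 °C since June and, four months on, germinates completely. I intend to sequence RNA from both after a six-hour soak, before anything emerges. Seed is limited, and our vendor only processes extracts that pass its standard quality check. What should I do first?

RNA from a briefly soaked seed is largely RNA that sat in it throughout storage. The vendor's RNA Integrity Number (RIN) mainly reflects the ribosomal fraction, which warm storage probably damages. Your cabinet seeds may therefore score about two units below the frozen ones, however well they sprout, and soaking is unlikely to close the gap.

Start with a small paired extraction, since that estimate comes from rice and may not fit cheatgrass. If the controls are intact and the cabinet replicates are uniformly lower, save your seed and treat the gap as part of afterripening. Revisit the protocol if controls suffer too, scores are inconsistent or they fall well short of 6.

Then ask the vendor to admit values around 6, with a single suitable library preparation for everything. A standard limit of 7 could remove your entire germinable group.

Also imbibe some of each lot at a temperature you have confirmed prevents germination. Use this second low-RIN group to judge whether clustering merely follows quality, because correcting for RIN could erase dormancy differences. Check gene detection and the dominant transcripts too, and remember that respiratory or fermentation markers may signal recovery from storage.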